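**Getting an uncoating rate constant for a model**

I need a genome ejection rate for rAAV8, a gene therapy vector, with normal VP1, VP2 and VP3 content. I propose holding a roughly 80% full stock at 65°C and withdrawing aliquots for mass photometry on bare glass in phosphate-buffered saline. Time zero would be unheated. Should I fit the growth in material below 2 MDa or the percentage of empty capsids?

Neither raw curve gives an ejection rate. In this system, unheated capsids produce broad low-mass counts even when ultracentrifugation finds nothing small. Heating suppresses that background while real genomes can appear. Meanwhile, the empty percentage climbs if full capsids aggregate or disintegrate and your original empties survive.

1. Secure the denominator first. Obtain independently verified empty-free stock, or count each capsid population against an internal standard, such as pBR322 plasmid on aminosilane (APTES)-coated glass. Behavior on bare glass need not carry over to a coating, so do the following checks on whichever surface you use.

2. Plot negative masses, which represent particles leaving. Calculate unbinding/(binding + unbinding) in mirrored capsid windows for every aliquot. On bare glass, expect heating to take your vector from around 40% to 5% or less. Time zero therefore cannot be subtracted as background.

3. Measure matching buffer. The same spread there points to the buffer or instrument. A mirrored spread that depends on capsids and tracks unbinding is beyond blank correction and should stay unassigned.

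4. Digest each time point. Combine 17 μL sample, 2.0 μL 10× DNase I buffer and 1.0 μL Benzonase for 30 minutes at 37°C, with water replacing enzyme in a parallel tube. A peak around 0.7–1 MDa that vanishes only with enzyme is DNA. Compare the capsid peaks too, because digestion uncovers additional empties.

5. Before calling any remaining signal fragments, confirm it by sedimentation velocity ultracentrifugation at 20,000 rpm and 20°C, monitoring 230 and 260 nm.

6. Set your detection threshold at the mean apparent empty fraction of your own full-only control plus three standard deviations.

Fit the above-threshold formation of new empties from the empty-free or standardized series, and report digested and undigested results separately.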